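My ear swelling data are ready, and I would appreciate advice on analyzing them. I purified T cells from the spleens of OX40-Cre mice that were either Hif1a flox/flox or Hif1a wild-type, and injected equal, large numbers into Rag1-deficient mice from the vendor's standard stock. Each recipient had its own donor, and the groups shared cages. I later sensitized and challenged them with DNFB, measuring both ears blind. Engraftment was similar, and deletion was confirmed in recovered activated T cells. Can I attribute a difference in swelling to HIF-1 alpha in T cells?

Yes, you can use the ordinary two-group comparison. Attribution with OX40-Cre becomes a problem when the challenged animal itself carries the driver and the floxed gene, because the driver also recombines in epidermis and hair follicles. Your measured ears belong to stock Rag1-deficient recipients, which carry neither. Their keratinocytes have intact Hif1a, and the engineered alleles entered only with the purified T cells. Both donor groups carry Cre, so the knock-in itself is controlled as well.

For each recipient, calculate the increase in thickness of the challenged ear and subtract the increase in the other ear. Plot every mouse, then compare the groups at your planned time point with Welch's t test, or with a linear model that includes cage. Report the mean difference and its confidence interval. If you want the whole time course, use a mixed model with mouse as a random effect.

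Present the engraftment and deletion data alongside the result, and describe any difference as an effect of Hif1a loss in the transferred T cells.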